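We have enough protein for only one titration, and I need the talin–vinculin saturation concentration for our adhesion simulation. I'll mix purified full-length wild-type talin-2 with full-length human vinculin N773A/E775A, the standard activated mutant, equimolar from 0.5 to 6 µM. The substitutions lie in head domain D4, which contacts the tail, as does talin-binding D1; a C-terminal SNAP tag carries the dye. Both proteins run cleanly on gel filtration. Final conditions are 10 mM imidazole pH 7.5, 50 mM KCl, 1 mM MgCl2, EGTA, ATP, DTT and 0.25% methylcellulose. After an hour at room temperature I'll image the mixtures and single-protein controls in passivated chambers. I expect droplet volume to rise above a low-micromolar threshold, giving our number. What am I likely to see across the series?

Droplets require each protein to make enough contacts to build a network, so the first issue is whether the binding sites are available. Clean gel filtration argues against pre-existing aggregates, but it is equally consistent with two well-folded, closed proteins.

Vinculin is held shut by tail contacts with both D1 and D4. N773A/E775A weakens the D4 contact while leaving the D1 interface intact. Because the tail is tethered at high local concentration, it can still compete with talin for D1. The mutant is therefore easier to open, but it need not be open already. The SNAP tag adjoins the tail and might loosen it further, although this cannot be assumed.

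Wild-type talin-2 presents a second barrier. It folds into a compact, autoinhibited form, and its vinculin-binding helices are buried within rod bundles. Force, membrane engagement or a fully available vinculin head can help expose them, but this mixture has no force or membrane and only partly released vinculin.

The remaining ingredients offer little help. Low salt can favour weak attractions between proteins, but 50 mM KCl should also stabilise the electrostatic contacts that keep talin closed. Methylcellulose promotes association by crowding, yet it also favours compact states and slows droplet settling, and at 0.25% it cannot be relied on to open either protein. ATP supplies no force without actomyosin. Passivation removes surface adsorption that might otherwise nucleate clusters, and the single-protein controls can identify self-aggregation but cannot reveal whether the partners bind.

The likeliest result is thus diffuse fluorescence with few or no droplets from 0.5 to 6 µM, resembling the controls. Some condensation at the top remains possible, since the opening equilibria have not been measured. A blank series would show only that any threshold for this largely closed pair lies above 6 µM under these conditions, and it would give no saturation concentration for the activated proteins in an adhesion.

The protein should therefore not be committed to the whole series at once. Prepare only the 6 µM mixture and its controls first, and complete the lower concentrations if clear, mixture-dependent droplets appear. If it stays uniform, save the remaining stock for a titration with an activating input, such as PIP2-containing membranes, chosen to match the state being simulated.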